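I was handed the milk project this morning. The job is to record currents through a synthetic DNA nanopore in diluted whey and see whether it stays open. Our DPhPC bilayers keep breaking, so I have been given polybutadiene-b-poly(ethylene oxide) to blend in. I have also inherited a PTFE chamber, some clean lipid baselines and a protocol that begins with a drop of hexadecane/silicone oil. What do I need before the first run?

Those baselines only tell me that the oil suits DPhPC. The hybrid reportedly leaks with silicone oil but seals with hexadecane alone, and I could mistake that leak for an open pore. I will clean out the silicone residue, replace the film and use 4% v/v hexadecane in pentane, including for controls. Before adding DNA or whey, I want [I(V) − I(0)]/V under 0.1 nS. The evidence is thin and my buffer differs, so I will also run each composition on each oil a few times, using separate films.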